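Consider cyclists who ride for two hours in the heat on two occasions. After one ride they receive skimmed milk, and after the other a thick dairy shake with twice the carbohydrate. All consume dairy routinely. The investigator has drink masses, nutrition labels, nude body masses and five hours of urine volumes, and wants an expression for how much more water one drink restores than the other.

The usual expression, (intake − urine)/intake, wrongly counts water lost through the bowel as retained. After exercise, even habitual milk drinkers can malabsorb a large carbohydrate load, which carries water into stool.

To derive the correction, follow the water. The amount entering, W, is drink mass minus solids, plus any other water consumed. It leaves as urine U, as sweat and respiratory loss E, and in stool of mass S and water fraction f. Conservation gives the retained water:

R = W − U − fS − E.

Subtract each cyclist's milk visit from their shake visit:

ΔR = ΔW − ΔU − Δ(fS) − ΔE.

Even with W and E matched, the urine saving equals ΔR only if Δ(fS) is zero. A crossover cannot ensure this, because the drink itself can change S. At f = 0.80, an extra 150 g of stool cancels a 120 ml saving, and more reverses it.

Therefore weigh stool after both drinks, entering zero when none is passed. Find f by drying samples, or try 0.75 to 0.90. If ΔR changes sign, the ranking is unresolved. Without S, each R is only an upper bound.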